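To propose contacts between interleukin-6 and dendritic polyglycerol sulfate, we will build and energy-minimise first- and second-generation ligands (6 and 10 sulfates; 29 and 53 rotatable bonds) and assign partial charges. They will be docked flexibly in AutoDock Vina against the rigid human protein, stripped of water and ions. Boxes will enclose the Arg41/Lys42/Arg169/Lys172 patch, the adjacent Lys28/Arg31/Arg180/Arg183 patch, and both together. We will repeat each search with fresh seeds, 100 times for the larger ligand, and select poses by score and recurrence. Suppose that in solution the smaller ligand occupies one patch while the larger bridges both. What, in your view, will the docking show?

The docking will most likely place the smaller ligand mainly on one patch and, in the combined box, give poses of the larger ligand that bridge both. The patches are adjacent, the larger ligand has greater reach, and Vina rewards the additional contacts and sulfate hydrogen bonds with arginine and lysine.

Could omitting water and protein motion create complexes that would fall apart? That is unlikely to overturn this picture, because these exposed basic clusters need no pocket to open, and multiple sulfate contacts can persist while individual ones exchange. With so many rotatable bonds, exact poses will vary between seeds, so the recurring residue contacts are the result to report.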